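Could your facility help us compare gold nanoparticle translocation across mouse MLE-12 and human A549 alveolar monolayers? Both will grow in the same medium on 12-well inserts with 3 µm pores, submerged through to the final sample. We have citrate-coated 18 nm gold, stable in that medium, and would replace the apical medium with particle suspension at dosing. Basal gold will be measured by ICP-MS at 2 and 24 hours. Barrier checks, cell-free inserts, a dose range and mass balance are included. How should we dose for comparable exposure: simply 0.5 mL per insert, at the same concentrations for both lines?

A particle pipetted into a typical 12-well insert, with about 1.1 square centimetres of membrane, enters a column roughly 4.5 mm deep. It picks up a coating from the medium and begins to wander. At 18 nm, even gold settles only a fraction of a millimetre per day, while diffusion carries it around two millimetres. Only part of the dose will therefore reach the cells, especially by two hours. That fraction depends on particle size, medium, depth and time, all of which are shared between the lines. Aggregation could change delivery sharply, but the particles are stable in this medium.

Near the cell surface, the particle could meet secretions that differ between mouse and human cultures. This would matter more at an air interface, where a thin film concentrates surfactant and a small dosing volume must spread across it. These monolayers remain submerged, and replacing the apical medium removes most accumulated soluble material and avoids dilution by an unknown leftover volume. Anything secreted afterwards is part of how each line handles the particle. The lines may also differ in cell size and number, but transport across a sheet is properly compared per unit area, so adjusting the dose per cell would make exposure less comparable.

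Next, the particle either enters a cell, slips between cells or stays above them. Neither line is known for a very tight barrier, and 3 µm pores can admit some migrating cells, so basal gold should not automatically be equated with transcytosis. That bears on interpretation and would not be solved by different dosing, and the barrier checks already address leakiness. Gold that passes the cells may stick to the membrane or plastic, which the cell-free inserts and mass balance will reveal. The dose range will help expose saturation or concentration-dependent damage, and ICP-MS measures the same element whichever line it has crossed.

Dose as you propose, with 0.5 mL per insert at the same concentrations for both lines. This gives equal gold per area and equal liquid depth, with no line-specific adjustment needed.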